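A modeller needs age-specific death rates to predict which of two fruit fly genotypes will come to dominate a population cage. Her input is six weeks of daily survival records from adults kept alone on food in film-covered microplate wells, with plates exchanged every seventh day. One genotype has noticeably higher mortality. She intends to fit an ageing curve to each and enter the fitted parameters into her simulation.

Start from the ways a fly can die. For genotype g, write the daily death rate approximately as

h = A(g, age) + W(g, d),

where A is underlying mortality, W is housing mortality, and d is days since transfer. The simulation needs A, but a direct fit captures both terms.

Sealed, moist food produces condensation that accumulates and apparently causes accidents. W should therefore grow with d and fall at replacement. Because susceptibility varies by genotype, W does not cancel between groups.

This gives a check. For each plate cycle, calculate

q(d) = deaths on day d / flies alive at the start of day d.

A sawtooth that follows the transfers implicates housing.

It also gives the remedy, which is to keep d small. She should collect new records with both genotypes moved to fresh 96-well plates every 2–3 days. Enlarging the wells does not substitute for this and may cost older flies their lives.

The droplet explanation remains unconfirmed, and W may not reach zero, so she should compare against ordinary vials before using the parameters.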